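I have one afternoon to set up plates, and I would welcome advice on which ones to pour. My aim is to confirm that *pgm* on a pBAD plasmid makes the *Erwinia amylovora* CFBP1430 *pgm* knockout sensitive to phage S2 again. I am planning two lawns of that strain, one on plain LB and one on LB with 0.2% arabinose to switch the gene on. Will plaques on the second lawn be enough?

No. In this knockout, 0.2% arabinose on LB restores S2 infection even without *pgm*, so the inducer can imitate complementation. Add lawns of the knockout carrying empty vector, with and without arabinose, keeping the stock, dose and medium identical. Spot S2 dilutions on all four lawns and count plaques. On arabinose, credit the gene only with the gain in titer over the empty vector. If there is no gain, that comparison cannot tell you whether the gene works, and your first thing to try is a native promoter or a non-sugar inducer.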